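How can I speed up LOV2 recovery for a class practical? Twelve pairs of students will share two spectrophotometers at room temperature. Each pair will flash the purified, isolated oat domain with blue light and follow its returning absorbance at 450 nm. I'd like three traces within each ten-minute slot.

**Best answer:** You would be altering one property of a protein, which can damage others that rely on the same residues. Trimming a 14-3-3 binding motif, for instance, weakens both its grip and its phosphorylation.

That misleads only when your result depends on the second property. In LOV2-caged enzymes, recovery mutations can raise dark activity and shift shutoff far less than advertised. Labs report mixed results, so anyone using a fusion should check both.

Your domain, however, has no enzyme to restrain, and flavin recovery in isolation is exactly what the published rates describe. Choose a fast variant characterised near your temperature and buffer, such as V416T. Have students flash it, record until the absorbance levels off, and fit a single exponential.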